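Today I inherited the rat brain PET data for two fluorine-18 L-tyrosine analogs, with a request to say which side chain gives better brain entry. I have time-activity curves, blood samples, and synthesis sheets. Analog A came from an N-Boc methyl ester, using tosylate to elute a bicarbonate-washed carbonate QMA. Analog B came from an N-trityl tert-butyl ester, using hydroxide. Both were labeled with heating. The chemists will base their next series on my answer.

A quick ranking could blame A's side chain for a difference caused by stereochemistry. Transport into brain generally favors L amino acids, and close to half of A may be D.

Its synthesis looks gentler on paper, but tosylate frees base from the cartridge and does very little to save a Boc methyl ester. The bicarbonate wash actually gives a more basic eluate than water would. B is probably fine despite the hydroxide, because trityl and tert-butyl together appear to matter far more than the eluent. That pattern has thin support across different side chains, so I need measurements.

I will ask for chiral traces of each precursor and product, plus a racemate to prove separation. Peak areas will give me enantiomeric excess through 100 × (S − R)/(S + R). If A has deteriorated, I want it remade with B's protecting groups, since changing only the ester to tert-butyl would probably leave some loss. Any tosylate run should use a cartridge rinsed only with water. Once both tracers are confirmed as L, we can rescan A and compare side chains.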